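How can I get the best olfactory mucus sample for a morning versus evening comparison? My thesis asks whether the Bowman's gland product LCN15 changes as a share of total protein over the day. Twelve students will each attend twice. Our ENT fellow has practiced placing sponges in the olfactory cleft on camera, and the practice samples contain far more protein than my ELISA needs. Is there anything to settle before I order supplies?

Yes, change to a small head-down lavage. The camera shows where the sponge sat, and the protein assay shows how much it picked up, but neither tells you which tissue made the mucus. Olfactory mucosa lies in patches far into a narrow gap. Pooled saline probably reaches these while a sponge soaks up mostly respiratory mucus. Your samples will be much more watery, but should carry about ten times the LCN15 for a given amount of protein.

Ask each student to kneel face down and rest their forehead on the floor. Run 1 mL of saline, warmed to 37°C, into one nostril. Hold for a minute, then let them stand and drain into a tube. Put it straight into liquid nitrogen and keep it at −80°C. Don't assume a big or upright rinse will substitute. Report LCN15 divided by total protein, which removes the effect of the saline.

Support for this is still slim, so also leave a sponge in the nostril for ten minutes to get respiratory mucus. Divide the lavage's LCN15-to-protein ratio by that sponge's ratio. If the enrichment is only a few-fold, look at posture first.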